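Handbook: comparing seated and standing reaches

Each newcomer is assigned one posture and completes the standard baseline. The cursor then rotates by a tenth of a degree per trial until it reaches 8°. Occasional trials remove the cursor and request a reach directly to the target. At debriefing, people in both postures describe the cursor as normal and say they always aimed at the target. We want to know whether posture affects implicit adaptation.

1. Consider whether aiming differs between conditions. Interleaved probes mislead when people carry part of a strategy into them and one condition has more strategy, as in early relearning of an obvious rotation. Here everyone aimed at the target throughout, so there is nothing to carry over.
2. Keep the probes and subtract each person's baseline direction, which removes ordinary reaching bias.
3. Compare postures over the planned window with a two-sided test. Read the difference as implicit adaptation, because deliberate aiming contributed to neither group.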